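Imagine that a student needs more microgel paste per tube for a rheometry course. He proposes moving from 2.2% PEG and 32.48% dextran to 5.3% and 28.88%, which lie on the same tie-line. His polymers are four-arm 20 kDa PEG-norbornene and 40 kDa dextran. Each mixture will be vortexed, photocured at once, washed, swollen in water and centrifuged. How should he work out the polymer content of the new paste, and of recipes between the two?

Curing directly after vortexing is the decisive detail. A shared tie-line means equal phase compositions at equilibrium, which suggests equal pastes. For this process, however, pellet content rises linearly with overall PEG, so his new paste will be more concentrated.

Start from what is measured. A wet pellet contains polymer, water within particles and water between them. Thermogravimetry gives the polymer as the mass lost at about 350–425 °C, so

w = 100 × mass lost / wet mass.

Next take the observed dependence on overall PEG, w = a + bP. Doubling P multiplies w by roughly 1.5, so the intercept is positive and simple proportion would overshoot. Measuring both pastes supplies the constants:

b = (w at 5.3 − w at 2.2)/3.1

a = (w at 2.2) − 2.2b.

These constants belong to one chemistry, packing routine and curing delay, and a lengthy hold before exposure can lift w above the line. He should standardize all three, keep the hold brief, and calculate each intermediate paste's content from its overall PEG.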